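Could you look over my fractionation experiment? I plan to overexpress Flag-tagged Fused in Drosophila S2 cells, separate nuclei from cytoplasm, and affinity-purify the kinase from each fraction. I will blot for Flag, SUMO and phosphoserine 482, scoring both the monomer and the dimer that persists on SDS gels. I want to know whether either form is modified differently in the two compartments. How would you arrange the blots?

Isolate the dimer from each fraction and turn it into monomers before you score its modifications. Intact Fused dimer conceals SUMO and pS482 from antibodies despite the SDS, so a direct blot could show blank dimers in both compartments and miss a real difference.

Run each purified fraction on an SDS gel and excise the dimer, using size markers as your guide. This separation is essential, because monomers freed from the dimer would otherwise migrate with those already present. Electroelute and concentrate the protein, then leave it in 2× SDS loading buffer at −18°C for 4 to 8 days. The usual five-minute boil appears to leave the dimer intact.

Blot the treated material for Flag to confirm conversion, and for SUMO and pS482. A pT158/S159 control cannot replace this work, since those activation-loop sites remain visible on the dimer while your two epitopes are hidden.

Score the original monomers on ordinary blots, and compare nuclear with cytoplasmic dimer using the modification-to-Flag ratios of the released monomers.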